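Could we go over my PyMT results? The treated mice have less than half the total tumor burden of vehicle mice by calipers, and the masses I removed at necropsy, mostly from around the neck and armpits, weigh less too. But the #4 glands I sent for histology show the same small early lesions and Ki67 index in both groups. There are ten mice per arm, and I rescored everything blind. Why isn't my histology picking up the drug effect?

Most likely your histology sampled different disease from the tumors that responded. Your burden difference comes mainly from the large cervical and thoracic masses, which often develop first in PyMT mice, while your #4 glands hold only early lesions. The drug may act on established tumors without doing much to early ones. Blind rescoring can't correct that mismatch, and the necropsy weights support your caliper result.

I'd section the masses you removed, if you kept them, matching sites between arms. Run H&E, Ki67 and cleaved caspase-3, score comparable viable regions, and treat each mouse as one replicate.

If Ki67 is equal there too, the drug may be increasing cell death or reducing blood supply, so look at caspase-3, necrosis and CD31. Check for cysts as well, because fluid inflates both volume and weight. The other possibility is timing, since proliferation can rebound if the last dose was days before necropsy, and endpoint tumors may be the ones that escaped treatment.

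If the masses are gone or uninformative, treat a small cohort with established tumors for three to five days, give EdU two hours before harvest, and collect at a fixed interval after the last dose. Fix half of each tumor and freeze half to check target inhibition. Keep the #4 data and report them as no detectable effect on early lesions.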